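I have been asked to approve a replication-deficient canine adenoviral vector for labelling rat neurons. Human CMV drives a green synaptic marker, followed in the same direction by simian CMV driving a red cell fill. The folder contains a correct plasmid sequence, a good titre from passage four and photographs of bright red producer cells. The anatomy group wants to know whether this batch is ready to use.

These readings come from whichever genomes prevailed during amplification. If the two promoters recombined, the product would keep one hybrid promoter and the red gene, and it would still grow. Nothing in my folder excludes that.

I might take comfort from the promoters being only about 61% identical, but this pair can all but erase the intervening gene in three passages. Short conserved stretches are probably enough. The evidence is narrow and does not cover canine backbones, so I need to examine this batch directly.

I will map the predicted deletion, pick enzymes that release the green gene, and digest purified viral DNA beside the plasmid. New bands and a green-gene fragment that is faint relative to the backbone would indicate loss. Digital PCR will then give me green/backbone in virus divided by green/backbone in plasmid, which is a ceiling on the intact fraction.

If much is missing, I will request human CMV plus EF1α with different polyadenylation signals, then test again. Mixing two vectors would not guarantee both labels in each neuron.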